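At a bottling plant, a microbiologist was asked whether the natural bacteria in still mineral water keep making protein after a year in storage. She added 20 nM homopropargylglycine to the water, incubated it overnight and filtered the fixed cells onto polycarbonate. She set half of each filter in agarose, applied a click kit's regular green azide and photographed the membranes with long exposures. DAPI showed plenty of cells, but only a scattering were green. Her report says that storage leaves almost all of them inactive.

The report should wait, since starved cells incorporate little label and this preparation loses weak signals. Agarose present during clicking approximately doubles background, possibly by holding dye. Regular azide may reveal just half the cells found with picolyl azide, which binds copper and reacts more efficiently. Longer exposures brighten the background too.

She should return to the untreated filter halves and include cells killed before labelling. Each unembedded wedge needs 300 µl of fresh copper click mixture with 5–10 µM picolyl azide dye for 30 minutes, dark and at room temperature, followed by three water washes and drying. Agarose is needed only afterwards, if she adds CARD-FISH. Drying the wedge cell-side down on a 3% gelatine-coated slide and peeling off the membrane should lower background about threefold.

She can then recount at least 800 DAPI-stained cells per replicate at a fixed exposure, allowing under 2% positives in killed controls. These expectations come from sparse seawater evidence, so she should verify recovery against initial counts and compare both preparations on the same water.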